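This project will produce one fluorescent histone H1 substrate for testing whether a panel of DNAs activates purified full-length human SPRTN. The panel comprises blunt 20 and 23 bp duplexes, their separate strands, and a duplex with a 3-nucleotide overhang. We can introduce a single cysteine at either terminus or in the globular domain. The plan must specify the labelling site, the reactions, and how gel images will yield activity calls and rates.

Place the cysteine at the C-terminus and label it with Cy5. Short blunt duplexes activate SPRTN to release about 2 kDa from that labelled end, so the dye will travel with the peptide. At either other site it would stay on the large remainder. Should that remainder migrate with intact H1, an activator could be scored as inactive, a failure that is plausible but has not been shown.

1. Remove free dye from the labelled H1 by size exclusion and buffer exchange. Purify the annealed duplexes so that leftover single strands cannot account for their activity.

2. Combine 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP. Set up no-DNA and inactive-enzyme controls alongside.

3. Incubate at 30°C, taking samples at time zero and at intervals over two hours.

4. Separate the samples on an SDS gel that retains 2 kDa peptides, trying Tris-Tricine first. Stop while the front is still on the gel, and scan the full length of every lane for fluorescence before any staining. A peptide that has run off or been cropped out cannot be scored.

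5. Record activation whenever a product accumulates above both controls, however small that product is. Expect the single strands to give larger labelled fragments as well, and the overhang duplex to drive the fastest cleavage.

6. Divide each full-length fluorescence value by its time-zero value. Fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant, and report both.

7. Score any cutting of SPRTN itself separately, as duplexes can trigger this too.

List a DNA as inactive toward H1 under these conditions only when the whole lane, including the 2 kDa region, shows no product above the controls.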